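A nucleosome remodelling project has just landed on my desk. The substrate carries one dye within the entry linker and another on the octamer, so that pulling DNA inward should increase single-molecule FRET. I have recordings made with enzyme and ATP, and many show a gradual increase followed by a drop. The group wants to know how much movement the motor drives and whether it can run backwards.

Most people would start by scoring every rise as translocation and every fall as reversal. That could overstate both. My dye has to enter the tightly wrapped core, where it may block progress and let the DNA slip back. Also, binding without ATP can give about half the rise, slowly, with resets just as frequent. The first two jobs therefore matter most.

1. I will run native-gel sliding assays on this exact construct beside unlabelled and exit-labelled versions, matching linkers and conditions. I will compare product positions and fraction shifted, meaning product intensity divided by total nucleosome intensity.

2. I will record nucleosomes alone, with enzyme, with enzyme plus a non-hydrolysable analogue, and with enzyme plus ATP. Within one octamer labelling class, excluding blinking and bleaching, I will compare peak heights and reset frequencies. Only the excess over the controls belongs to hydrolysis.

3. I will inspect the falls. Sudden returns to the starting value, especially repeated ones, favour slipping back over travel past the octamer dye.

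4. If the label impairs sliding, I will report that DNA is drawn inward and that resets may be dye-induced abortive attempts, claiming neither bidirectionality nor processivity. Until the controls exist, I must state both the label and binding caveats.

5. I will measure productive steps with an exit-side dye, keeping the entry linker long, because a very short one may allow only binding-sized changes.

6. I will change the dye or its attachment and see whether gel sliding and resets change together. Just moving it outward will not settle things, since obstruction and continued travel both predict a similar peak reached later.

The evidence for obstruction is narrow, other labs' results are mixed, and a steric cause is unproven, so I need to check our substrate. If it slides normally and resets require ATP, real reversal or passage beyond the octamer dye remains reasonable.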